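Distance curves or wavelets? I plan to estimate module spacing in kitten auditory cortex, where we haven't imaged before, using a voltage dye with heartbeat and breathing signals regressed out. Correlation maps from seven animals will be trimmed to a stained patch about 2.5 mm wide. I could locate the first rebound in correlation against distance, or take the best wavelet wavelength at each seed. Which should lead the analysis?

Best answer: Pulsation is the familiar trouble with voltage dyes, but your regression already addresses it. What separates your options is their behaviour when nothing repeats. A curve can simply decline, whereas an optimiser must deliver a value, and in a small field the strongest feature available may be the cutoff itself.

In ferret visual cortex, wavelets assign realistic spacings to uniform maps, apparently by fitting that cutoff. Your preparation differs, so this is only a suspicion, but seven similarly trimmed patches could give you a tight estimate for modules that aren't there.

Lead with the distance curves, after broad filtering, and look for recurring patches in the maps. Agreement among wavelet estimates cannot establish columns, so before quoting one, run a constant-valued map through each kitten's mask with the same settings. Compute this yourself, since ferret values may not transfer. Then use a paired test across the seven, and call the result a spacing only if the curves rebound and the real fits differ from the constant ones.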